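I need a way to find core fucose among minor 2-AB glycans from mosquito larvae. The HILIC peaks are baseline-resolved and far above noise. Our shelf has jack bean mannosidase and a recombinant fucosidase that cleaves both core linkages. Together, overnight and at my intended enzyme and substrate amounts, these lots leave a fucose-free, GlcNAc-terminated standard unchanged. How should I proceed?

Small peaks raise fears about integration, but these are clean and strong enough.

I'd be identifying a sugar by what a vial does, which misleads when the vial holds an extra activity. Bovine kidney fucosidase can carry trace glucosaminidase, which probably uncaps GlcNAc-terminated glycans overnight and lets mannosidase erase them. Peaks lost that way need a separate glucosaminidase digest and a mass before anyone calls them fucosylated.

That route requires something that removes GlcNAc, and the unchanged standard shows that our lots don't under my conditions. I'll run the ordinary overnight set: undigested, each enzyme alone, and both together. I'll assign core fucose from fucosidase-dependent shifts and take abundances from the undigested profile.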